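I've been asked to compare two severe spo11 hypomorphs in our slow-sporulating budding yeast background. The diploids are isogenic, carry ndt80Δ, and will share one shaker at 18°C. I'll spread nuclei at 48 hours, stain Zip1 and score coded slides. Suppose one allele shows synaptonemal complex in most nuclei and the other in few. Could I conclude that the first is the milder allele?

Cold sensitivity is the obvious worry, but a shared shaker means that both alleles are judged at the same temperature.

What bothers me more is starting a process and looking only once, long afterwards. Systems recover while nobody is watching, so a late reading can understate the original disturbance. In fish tanks given low antibiotic doses, the water's bacteria can resemble controls soon after dosing ends, possibly because water exchange flushes them out, while the bacteria on fish skin stay altered. Looking normal late says little about earlier.

My recovery period would be the ndt80 arrest, during which weak Spo11 probably keeps making breaks. Such a long, cold hold takes some severe mutants from rare partial synapsis to some complex in nearly every nucleus, yet barely helps others. My "milder" allele might be equally defective, or worse, and merely better at using the time. I could conclude only that it synapses more under arrest.

To rank them, I need NDT80 versions, still at 18°C. I'll run a pilot for each, bracketing 30 hours, and harvest when Red1-positive nuclei and synapsis peak. I'll select at least 100 nuclei per sample by Red1 staining, count those with two or more Zip1 lines, and confirm that the order holds at neighbouring time points.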